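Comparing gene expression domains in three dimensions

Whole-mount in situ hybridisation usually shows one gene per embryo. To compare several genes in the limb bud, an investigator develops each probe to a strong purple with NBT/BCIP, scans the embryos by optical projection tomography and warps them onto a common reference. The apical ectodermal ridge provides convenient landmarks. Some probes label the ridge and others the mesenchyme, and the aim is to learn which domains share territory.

Expect darkly stained ridge signal to map inward and falsely overlap mesenchymal domains. The precipitate blocks the autofluorescence that records anatomy, removing the ridge as a guide. Although landmarks placed beneath it might seem likely to drive signal outward and create a gap, the error runs the other way. Limited resolution and poor landmarks probably both contribute.

Detect strong ridge expression with a peroxidase-linked antibody and fluorescent tyramide, omitting glutaraldehyde. For other probes, scan a staining series and select a depth that leaves the anatomy intact. Fix unstained, stage-matched references in 4% paraformaldehyde with 0.2% glutaraldehyde.

Place landmarks on the ridge, at the flank junction and proportionally along the axes. Fit a thin-plate spline to the anatomy, inspect the fit, and apply it to the signal. Then map markers of adjacent, separate tissues. Their overlap indicates your error, and any overlap of similar depth is unresolved.

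Evidence for the benefit of fluorescence is limited and qualitative, and even fluorescent maps cannot reliably separate touching layers. Confirm coexpression in unwarped scans, sections or double-labelled specimens.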